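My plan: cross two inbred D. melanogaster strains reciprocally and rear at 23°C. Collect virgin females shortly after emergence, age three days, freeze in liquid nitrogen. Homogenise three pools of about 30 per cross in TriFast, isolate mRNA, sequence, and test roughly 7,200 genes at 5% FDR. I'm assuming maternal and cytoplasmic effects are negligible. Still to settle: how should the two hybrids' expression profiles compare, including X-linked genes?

Only females are being sampled, which settles the X-linked question. Sons of reciprocal crosses would carry different X and Y chromosomes, but daughters receive one X and one autosome set from each strain in either direction, so their nuclear genotypes are identical. Drosophila females express both X chromosomes, so there is no inactivation to favour one parent's copy.

The remaining differences are the parental origin of each allele and whatever the mother supplies, including mitochondria. Imprinting has little or no effect on ordinary gene expression in adult flies, and maternal and cytoplasmic effects are assumed negligible. Matched age, temperature and virgin status, with about 30 flies per pool, should keep other variation low.

The two hybrids should therefore have essentially the same expression profile, with X-linked genes agreeing as closely as autosomal ones. Samples should intermingle on clustering, with log fold changes centred on zero. Expect zero to a handful of significant genes out of 7,200, since the 5% FDR applies to the genes called significant and does not imply 360 false hits.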